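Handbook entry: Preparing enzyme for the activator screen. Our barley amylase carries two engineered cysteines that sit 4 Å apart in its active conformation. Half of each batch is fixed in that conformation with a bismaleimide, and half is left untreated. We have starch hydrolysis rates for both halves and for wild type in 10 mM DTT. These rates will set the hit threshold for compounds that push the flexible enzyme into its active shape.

1. Expect untreated mutant to be locked already, which would hide activators. Cysteines this close can form a disulfide that may survive 10 mM DTT.
2. Titrate fresh DTT from 0 to 150 mM against all three proteins. Bismaleimide resists reduction, so losses unique to untreated mutant indicate unlocking.
3. Set thresholds and screen at the lowest concentration where untreated/crosslinked activity bottoms out, because dilution permits relocking. You may need over 50 mM, though that figure rests on one helicase.
4. If DTT harms the assay, screen a single-cysteine variant, which cannot form this lock.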